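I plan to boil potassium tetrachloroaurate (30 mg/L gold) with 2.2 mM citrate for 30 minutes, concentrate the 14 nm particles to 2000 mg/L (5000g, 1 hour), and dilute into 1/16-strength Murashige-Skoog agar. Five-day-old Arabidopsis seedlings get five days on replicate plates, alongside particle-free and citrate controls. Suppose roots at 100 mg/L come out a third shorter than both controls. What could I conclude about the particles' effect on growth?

Boiling citrate reduces gold(III) to metal and then coats the particles that form. Here 30 mg/L gold is about 0.15 mM, so citrate is in roughly fourteenfold excess, and 30 minutes of boiling should take the reduction essentially to completion. Centrifugation then concentrates the particles, while anything dissolved stays at its original concentration in the liquid around them.

Dissolved gold can inhibit roots, so it is worth estimating how much could reach the plates. Going from 2000 to 100 mg/L dilutes that liquid twentyfold. If a generous 1% of the gold escaped reduction, the agar would contain about 0.015 mg/L, or roughly 0.08 µM. Shortening roots by a third would be expected to take micromolar levels or more, which would require a largely failed synthesis. Metallic gold also dissolves negligibly in this medium over five days, so leftover ions are not a credible explanation. Citrate carries over at about 0.1 mM at most, and the citrate control covers that.

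Provided the difference holds across replicate plates, I could conclude that these citrate-coated 14 nm particles, supplied at 100 mg/L, inhibit Arabidopsis root growth, leaving roots about a third shorter after five days on 1/16-strength medium. Any growth made before transfer is included in total length, so the reduction in new elongation would be somewhat larger. The result establishes an effect on growth without saying whether the particles act at the root surface or inside it.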